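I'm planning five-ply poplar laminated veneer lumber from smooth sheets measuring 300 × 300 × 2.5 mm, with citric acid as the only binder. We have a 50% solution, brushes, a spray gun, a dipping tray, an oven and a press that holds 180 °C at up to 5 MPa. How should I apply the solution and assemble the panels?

People usually worry about getting enough heat for the reaction, but your 180 °C is sufficient.

The open choice is how many surfaces to treat when the pieces being joined supply their own adhesive. Covering everything feels thorough, yet it doubles the treatment at each interface and can spoil bonding, for reasons still unknown. Dipping your poplar would put acid against acid at all four joints, an arrangement that delaminates badly and could make the binder look useless.

Use the gun, and give each joint just one treated face. Spray 12 g of solution, which is 134 g/m², on the tops of sheets one to four, counting upward. Keep their undersides and sheet five clean. Mark the treated sides, dry for six hours at 60 °C and stack marks up, grain parallel, with the bare sheet last. Press at 180 °C, using 1.5, 3.0, 1.5 and 0.5 MPa for 5, 10, 2.5 and 2.5 minutes respectively.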